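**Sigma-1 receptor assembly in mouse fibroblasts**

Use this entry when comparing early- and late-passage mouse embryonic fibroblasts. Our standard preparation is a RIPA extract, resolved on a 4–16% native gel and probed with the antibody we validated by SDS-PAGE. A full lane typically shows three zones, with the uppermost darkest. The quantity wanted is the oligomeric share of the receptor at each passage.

An antibody that is specific on denatured protein can still detect strong background on a native blot. In heavily loaded RIPA lanes, the uppermost zone is probably such background, and counting it inflates the oligomeric share.

1. Run knockout fibroblasts beside wild type on the native gel. Accept only zones that disappear, because anything remaining cannot be receptor.
2. Load both 25 and 60 µg. The lighter load reduces top background, while the heavier reveals faint oligomers and is usable if the zones stay apart. Real bands also fade, so let the knockout decide.
3. Give live cells 2 µM BD-1047 for three hours. This antagonist should move signal from the lowest zone to the middle, supporting their assignment as protomers (possibly including dimers) and oligomers.
4. Divide the middle intensity by the sum of middle and lowest within each lane. Do not normalise to a denaturing blot, where antibody reactivity may differ.
5. Repeat step 1 whenever cells, antibody or detergent change. These assignments rest on one experimental system, and milder extraction may preserve real large assemblies.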